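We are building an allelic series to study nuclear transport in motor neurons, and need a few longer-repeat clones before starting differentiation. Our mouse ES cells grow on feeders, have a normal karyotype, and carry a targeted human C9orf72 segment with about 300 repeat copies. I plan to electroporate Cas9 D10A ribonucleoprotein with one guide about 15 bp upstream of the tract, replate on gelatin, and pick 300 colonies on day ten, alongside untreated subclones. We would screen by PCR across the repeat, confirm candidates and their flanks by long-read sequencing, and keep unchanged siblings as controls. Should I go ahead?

A nick beside a long G4C2 tract is a plausible way to provoke expansion, because replication can convert it to a break whose repair slips within the repeat. Results on nick-induced expansion are mixed across laboratories, however. I would expect contractions and unchanged clones too, and cannot predict the yield, but 300 colonies is a reasonable effort when you need only a few.

Spontaneous instability could also produce longer clones. Your untreated subclones will show roughly how often, and either origin serves an allelic series. A local duplication or insertion could mimic expansion on a gel, but sequencing the tract and flanks should expose it. Residual feeders lack the human segment and so should not contribute a band with human-specific primers. Growth on gelatin may cause some differentiation, although that should be visible at picking, and unchanged siblings will have shared the same handling.

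The ambiguity that remains is in the screen. Your starting tract is already about 1.8 kb of pure GC, and amplification is likely to worsen as it grows. A large expansion could therefore give a blank lane, just like poor DNA or a deleted primer site, and never reach sequencing. In a mixed colony, the shorter allele could amplify preferentially and make an expanded clone look unchanged. Modest gains should still be visible, so the risk is mainly losing your longest alleles or choosing a mosaic control. Sequencing PCR products would carry the same bias forward.

Go ahead with the electroporation and picking as planned. Keep colonies that give blank or smeared repeat lanes but amplify a short human flanking product, and treat them as candidates alongside those with larger bands. Do the long-read confirmation on unamplified genomic DNA, for example with Cas9 enrichment, for both the candidates and the siblings you intend to keep, so that each clone enters differentiation with a directly measured distribution of repeat lengths.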